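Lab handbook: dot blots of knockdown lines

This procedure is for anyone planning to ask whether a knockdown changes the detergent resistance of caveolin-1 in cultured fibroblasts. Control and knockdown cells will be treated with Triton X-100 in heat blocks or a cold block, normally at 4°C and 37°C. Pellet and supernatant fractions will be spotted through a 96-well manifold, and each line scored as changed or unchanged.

1. Add a 20°C block, because matching extremes can conceal large differences. In Lotmaria passim, acylated reporters that match at 4°C and 37°C mostly pellet at 20°C in wild type but dissolve in LpBBS2 mutants. Whatever drives that shift, two temperatures miss it.

2. Spot equal proportions of both fractions so that their signals are comparable.

3. Adjust downward if caveolin dissolves in both lines, or upward if in neither, as fibroblasts might separate elsewhere.

4. Fix the temperature so that biological replicates are comparable, and score each line by its pellet-to-soluble ratio there.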